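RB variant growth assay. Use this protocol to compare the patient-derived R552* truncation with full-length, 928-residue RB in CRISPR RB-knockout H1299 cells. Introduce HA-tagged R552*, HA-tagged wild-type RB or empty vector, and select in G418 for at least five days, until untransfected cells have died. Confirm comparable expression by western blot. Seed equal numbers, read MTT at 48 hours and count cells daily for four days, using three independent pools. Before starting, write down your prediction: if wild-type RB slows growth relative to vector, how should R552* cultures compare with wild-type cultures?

Prediction: R552* cultures should grow faster than wild-type cultures and at about the same rate as the empty-vector controls. Expect a higher MTT signal than wild type at 48 hours and a gap in cell counts that widens over the four days.

RB restrains entry into S phase largely by binding E2F through its pocket, which requires the A and B domains to fold together, with help from the C-terminal region. A stop at codon 552 cuts off the end of domain A and removes all of domain B and the C terminus, including the main nuclear localisation signal. The fragment should therefore fail to repress E2F even when expressed as well as wild type. The knockout cells contain no endogenous RB for it to interfere with.

Could the HA tag account for the difference? It would have to disable a fragment that otherwise suppressed growth, but this fragment already lacks the necessary domains. The tag is also only nine residues long and is present on both proteins, and slower growth with tagged wild type would show that it is compatible with RB function. It does not change the prediction.

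On the anti-HA blot, look for bands at roughly 60 to 65 kDa for R552* and 110 kDa for wild type. With comparable expression, vector-like growth across the three R552* pools indicates that the truncation has lost RB's growth-suppressing activity.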